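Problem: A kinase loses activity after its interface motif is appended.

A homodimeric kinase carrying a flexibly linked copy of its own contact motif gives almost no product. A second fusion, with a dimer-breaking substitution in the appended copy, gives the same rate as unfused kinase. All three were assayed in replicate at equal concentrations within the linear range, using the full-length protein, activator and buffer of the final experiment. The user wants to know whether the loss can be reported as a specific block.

Report the block as specific, with the point-mutant fusion as its negative control.

Trouble with this kind of control arises when the altered motif retains enough affinity to occupy the intact site beside which it is tethered. Both fusions then inhibit, and a real block resembles damage from the added sequence. The remedy in that event is a scrambled motif of identical composition.

In this case the mutant fusion is as active as unfused kinase under the very conditions being reported. Any remaining affinity is too weak to affect the result, and the enzyme evidently tolerates the linker and extra residues. No further construct is needed.

Divide each fusion's rate by the unfused rate, show the replicates, and state the protein form, concentration, activator and buffer. Conclude that activity depends on access to the interface, bearing in mind that this assay does not reveal which partner normally binds there. Repeat the three-way comparison if later work changes the conditions or protein form, since a kinase that pairs more tightly could also bind the mutant tail more tightly.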